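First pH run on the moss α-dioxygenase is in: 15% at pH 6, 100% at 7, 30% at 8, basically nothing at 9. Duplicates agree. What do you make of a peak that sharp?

I'd suspect the buffers first. Phosphate, PIPES, HEPES and MOPS inhibit some α-dioxygenases. Even a universal mixture can create a false peak, because inhibition by its components can vary with pH.

An optimum near 7 is still plausible. Two ordinary ionisations can give a curve nearly this narrow, although with points a whole unit apart the true maximum could easily be 7.3. Agreeing duplicates don't exclude a systematic effect, and three are worth checking:

- The moss enzyme may not share this buffer sensitivity, so compare your buffers with Tris at pH 7 and 8, with similar ionic strength.
- The enzyme may be unstable at the extremes. Hold aliquots at pH 6, 8 and 9 for the assay duration, then dilute and assay at 7. Full recovery means the effect is reversible; otherwise, add enzyme last and use shorter measurements.
- Fatty acid availability changes with pH, and poor solubility could particularly depress the pH 6 point. Keep detergent constant and compare two substrate concentrations.

Next, run sodium acetate at pH 6, Tris-HCl at 7 to 9 and glycine-NaOH at 9 to 10, each at 0.1 M, in half-unit steps, adding 7.25. Plot each buffer separately, since a jump at shared pH indicates a buffer effect. Measure initial rates and check the pH of the complete mixture at assay temperature before and after, as acetate at 6 and Tris at 7 buffer weakly. If the peak survives, confirm it in a second buffer, then buffer routine assays carefully, since a small pH drift will noticeably change your rates.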